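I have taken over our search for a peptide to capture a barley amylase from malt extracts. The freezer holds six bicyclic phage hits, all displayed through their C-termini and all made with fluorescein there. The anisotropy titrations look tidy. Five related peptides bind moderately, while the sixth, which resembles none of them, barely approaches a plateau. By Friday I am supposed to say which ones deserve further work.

I cannot reject the sixth yet, because I have only measured its dye conjugate. Carrying a coat protein does not prove that its C-terminus accepts fluorescein, which might bump into the amylase or distort the loops. The penalty could be a hundredfold, though I do not know how common that is.

I will order all six without dye and with N-terminal dye, repeat the titrations, and rank the dye-free forms by surface plasmon resonance. The sixth goes only if it binds poorly with nothing attached.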